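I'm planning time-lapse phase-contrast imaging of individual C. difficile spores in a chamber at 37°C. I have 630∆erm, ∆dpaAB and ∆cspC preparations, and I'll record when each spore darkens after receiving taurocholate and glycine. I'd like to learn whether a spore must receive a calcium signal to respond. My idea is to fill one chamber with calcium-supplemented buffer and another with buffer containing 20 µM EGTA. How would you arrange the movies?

Make the main movie with ∆dpaAB spores and no chelator. They lack the calcium dipicolinate store, so they can't stimulate one another by releasing it as wild-type spores do. Use 50 mM HEPES and 100 mM NaCl at pH 7.5, with 0.2% taurocholate and 50 mM glycine. Name the condition "no added calcium," and image ∆cspC as your nongerminating reference.

Expect the store-free spores to germinate, though more slowly than wild type. In this strain and buffer, as little as 2–10 µM EGTA inhibits germination. Spores staying bright in your proposed chamber therefore wouldn't prove that a co-germinant was missing. Chelation disrupts every process that uses trace calcium, and watching single spores doesn't tell you which one failed.

Give depletion its own chambers. Titrate to the lowest EGTA concentration that largely prevents darkening, then film no addition, EGTA, equimolar CaCl2, and both. At 5 µM, expect calcium to restore the response partly.

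Trace calcium may still signal in ordinary buffer, so describe darkening there as germination without a supplement or a store.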